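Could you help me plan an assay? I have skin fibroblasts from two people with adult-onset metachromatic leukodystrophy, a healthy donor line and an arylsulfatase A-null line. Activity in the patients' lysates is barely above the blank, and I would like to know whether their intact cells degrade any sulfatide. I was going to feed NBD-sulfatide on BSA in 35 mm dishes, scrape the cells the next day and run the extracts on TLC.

With so little enzyme, change both the carrier and the sample you collect. Sulfatide is negatively charged, and the cationic transfection reagent FuGENE HD can deliver three to four times as much as BSA. Its fluorescent products are mostly exported, so scraped cells would understate degradation.

1. Take up 5 nmol dried NBD-sulfatide in 1.5 µL methanol per dish, and combine with 1.5 µL FuGENE HD.
2. Add this to subconfluent cells in medium without phenol red for 6 hours at 37 °C.
3. Wash, give fresh medium, and collect it 18 hours later.
4. Bind its lipids to conditioned C18, rinse with 4 mM HCl, elute with 1:1 chloroform/methanol, and dry.
5. Redissolve and run TLC in chloroform/methanol/acetic acid (190:9:1) beside NBD-labeled sulfatide, galactosylceramide and fatty acid. Scan at about 473 nm excitation and 537 nm emission.

Judge the patients against your null line, looking for galactosylceramide as well as fatty acid. Fibroblasts do load this way, but their gain over BSA is unmeasured. First try both carriers, comparing survival and cell-associated label per milligram of protein.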